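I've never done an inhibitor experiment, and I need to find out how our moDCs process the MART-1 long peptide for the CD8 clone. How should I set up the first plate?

I'd use the first plate to compare proteasomal with endosomal processing, testing every inhibitor against both the long peptide and the minimal epitope. The short peptide needs no processing, so it helps reveal when a drug is simply harming the assay.

Use HLA-A2-positive moDCs, assuming your clone recognises the usual epitope, and try these starting doses:

- Epoxomicin at 0.1, 0.3 and 1 µM tests the proteasome.
- Bafilomycin A1 at 10, 30 and 100 nM tests endosomal acidification.
- Leupeptin at 10, 30 and 100 µM tests cysteine and some serine proteases.

Triplicates with both peptides take 54 wells. Add untreated and vehicle controls for each peptide, DCs plus T cells without antigen, and T cells alone. Match DMSO across drug and vehicle wells, ideally at 0.1% or less.

Plate 20,000 immature moDCs per well in a round-bottom 96-well plate and pretreat for 30 to 60 minutes. With the drugs still present, add long peptide at about 5 to 10 µM for four hours, or short peptide at about 10 nM for the final hour. If you can, titrate both beforehand and choose doses giving similar responses below the plateau, since saturation hides inhibition.

Wash three times, add 20,000 to 50,000 rested clone cells in a final 200 µL, and measure supernatant interferon-γ after 18 hours. Stain spare drug-treated and vehicle-treated DCs for viability and surface HLA-A2 at the end of the pulse. Chloroquine can lower HLA-A2 while the short peptide response stays normal, and bafilomycin may or may not do the same.

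Express each result relative to its own vehicle control. Selective loss of the long peptide response with epoxomicin suggests cytosolic processing, while loss with bafilomycin or leupeptin suggests an endosomal step. If HLA-A2 or both peptide responses fall, you can't attribute the loss to processing, so lower the drug dose.

Processing can resume after washout, so if a drug does nothing, repeat with DCs fixed after the pulse in 0.5% paraformaldehyde for ten minutes, quenched with glycine and washed. Also fix some before pulsing, as a long peptide response there indicates short contaminants or extracellular cleavage. Pulsing without serum limits that cleavage. Confirm any hit with a second inhibitor and in three donors. Later, repeat with and without 100 ng/ml LPS added alongside antigen. TLR4 stimulation can make presentation of a receptor-targeted antigen proteasome-dependent, though your free peptide may behave differently.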